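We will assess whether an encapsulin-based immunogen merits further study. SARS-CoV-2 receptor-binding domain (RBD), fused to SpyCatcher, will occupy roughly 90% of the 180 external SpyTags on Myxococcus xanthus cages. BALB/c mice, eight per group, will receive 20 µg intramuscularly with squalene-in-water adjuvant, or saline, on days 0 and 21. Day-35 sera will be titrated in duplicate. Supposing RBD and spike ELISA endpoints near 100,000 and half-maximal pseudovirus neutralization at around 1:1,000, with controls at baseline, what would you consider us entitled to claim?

An endpoint near 100,000 against RBD shows strong binding, and a similar titre against spike suggests that the antibodies recognize the domain in its larger setting. Neutralization at about 1:1,000 adds functional evidence, with baseline controls arguing against nonspecific inhibition by mouse serum.

One concern is that encapsulin and SpyCatcher are foreign proteins and could draw the response away from RBD. Antibodies to both are likely. To change the conclusion, however, that competition would have to leave the RBD response too weak to be useful, and the supposed titres show that it has not. With roughly 162 RBDs per cage, the antigen is also the most exposed component. Carrier antibodies could inflate an ELISA if the coating antigen shared SpyCatcher or a purification tag, but they would not explain neutralization of a pseudovirus lacking both. They matter mainly for later boosting or reuse of the platform.

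A more consequential limit is attribution. Saline is an adequate comparator for showing that the formulation induces specific antibodies, and adjuvant alone would hardly produce these titres. However, two adjuvanted doses of soluble RBD-SpyCatcher might also elicit neutralization, so this design cannot measure what the cage contributes. That restricts the claim without undermining the decision being made.

The justified claim is that two 20 µg doses of adjuvanted RBD-encapsulin are strongly immunogenic in BALB/c mice, inducing RBD- and spike-binding antibodies and substantial neutralization of the tested pseudovirus two weeks after boosting. The candidate merits further study. Protection, durability, variant breadth and superiority to soluble antigen remain unestablished, and the most informative next step is a comparison with RBD-matched, uncoupled antigen in the same adjuvant, ideally including lower doses.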